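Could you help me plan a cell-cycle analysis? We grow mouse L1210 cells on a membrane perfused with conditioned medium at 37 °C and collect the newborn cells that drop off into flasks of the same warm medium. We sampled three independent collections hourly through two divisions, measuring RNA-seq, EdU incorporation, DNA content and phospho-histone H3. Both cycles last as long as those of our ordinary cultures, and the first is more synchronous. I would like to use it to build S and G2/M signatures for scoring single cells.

Time courses like yours arise because an attached cell divides and releases a daughter into the flowing medium. Cells collected together are about the same age, and they gradually drift apart because their cycle lengths vary.

A first cycle can mislead when synchrony is imposed by a shock. After cold shock in Dictyostelium, it poorly reflects normal M/S expression, and transcripts run ahead of visible division. A signature centered on that division can come out reversed, which is why the hours preceding the second division are preferred there.

Your newborns stayed in the same warm medium, were never arrested and cycle at their normal rate. You also measured phase in every sample. Use the first cycle, as you proposed.

1. Assign windows from your staining. Use EdU-negative samples with unreplicated DNA for G1, the EdU peak for S, and samples with replicated DNA and rising phospho-histone H3 for G2/M.

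2. Check library quality, remove poorly detected genes and normalize for sequencing depth and composition.

3. Sum raw counts within each window for each collection, then fit a count model with collection and phase as factors. This keeps the three collections as your replicates.

4. For each signature, retain genes that peak in its window and exceed both other windows at a false discovery rate below 0.05.

5. Plot those genes through the second cycle. They should rise again in the same order, with lower, broader peaks as synchrony fades.

6. Score single cells by subtracting the average expression of abundance-matched control genes from the average for each signature.

7. Test the scores on cells sorted by phase from an ordinary culture, which gives you a check independent of the time course.

Moving to the second cycle would only mix the phases more and weaken your contrasts.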